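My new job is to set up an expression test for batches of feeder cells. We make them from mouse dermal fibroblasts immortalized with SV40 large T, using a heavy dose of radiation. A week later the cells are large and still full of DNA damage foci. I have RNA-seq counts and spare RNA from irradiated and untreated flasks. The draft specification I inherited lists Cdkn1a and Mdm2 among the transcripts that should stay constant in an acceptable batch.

These counts come from cells that have spent a week signaling unrepaired damage while large T works to restrain their p53. The transcripts reflect the balance between the two. The draft assumes that large T always wins, but inhibition sufficient for immortalization can fall short under severe, lasting damage. As written, the specification could reject good batches.

First I will check that Trp53 is intact in our stock. If so, the persistent foci lead me to predict higher Cdkn1a and higher p53 targets overall. Mdm2 should rise too, though I am less sure how far. I am extending limited evidence from telomere uncapping to radiation, so our own data must decide.

Next I will confirm the treatment, using the dose records and damage staining, and plate a colony assay. Any cells still dividing could overgrow a flask and dilute its signal.

The most important step is to examine the pathway. I will sort every gene by its signed statistic for irradiated versus untreated cells, then test the Hallmark p53 set and a senescence set. Cdkn1a has other routes to induction, so I want Mdm2 and Gdf15 to agree. If they do, these genes come off the constant list. I will then run qPCR against untreated cells across several batches to set acceptance ranges, since I have no fold change to borrow.

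If some other expected marker fails to move, I will consult that pathway result before blaming large T, and try primary fibroblasts if we can get them. They would also help show whether our line's response is dampened. Should we add a respiration test, I will divide by citrate synthase activity so that bigger cells do not look more active simply for holding more mitochondria.

My report will describe target induction only, because proving that p53 causes it would require removing p53.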